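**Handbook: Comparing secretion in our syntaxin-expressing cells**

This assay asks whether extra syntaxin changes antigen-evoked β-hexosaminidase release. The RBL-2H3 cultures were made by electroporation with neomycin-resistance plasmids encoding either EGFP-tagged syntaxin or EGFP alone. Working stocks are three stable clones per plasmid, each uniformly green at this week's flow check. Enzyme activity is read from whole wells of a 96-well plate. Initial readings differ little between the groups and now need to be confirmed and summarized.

1. Use the cultures as they are. A day of G418 at 0.6 mg/ml, starting 24 hours after electroporation, helps when untransfected neighbors dilute a transient construct's effect. These clones express throughout, so there is nothing to enrich.
2. Seed equal viable numbers and sensitize identically, because density and IgE loading influence secretion.
3. Include unstimulated wells to reveal leakage.
4. Divide supernatant activity by supernatant plus lysate activity to correct for enzyme content.
5. Compare groups using clones as replicates, because clones vary. Report a small difference at face value, with its uncertainty.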